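Whatever shares a detection window with a target gets counted as that target. In NMR spectra of fecal extracts, sharp metabolite peaks can sit on a broad, variable hump, probably from leftover macromolecules. Integrating a peak includes the hump beneath it, overstating weak signals most.

Likewise, fluorescence from photosystem I in frozen leaves includes light from its partner, photosystem II. Moving detection to ever longer wavelengths seems an escape, but the partner's emission extends unexpectedly far, and its share grows again.

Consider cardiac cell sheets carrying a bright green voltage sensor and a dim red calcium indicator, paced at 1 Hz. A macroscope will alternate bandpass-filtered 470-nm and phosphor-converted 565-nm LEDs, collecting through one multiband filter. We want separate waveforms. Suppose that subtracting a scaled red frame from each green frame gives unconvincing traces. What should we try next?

The subtraction assumes that one window holds a single source. But the dim calcium signal, like a weak metabolite peak, may rest on background, and the leaf warns against trusting a nominal band. Green light in the red frames would dilute calcium ΔF/F, and subtraction would remove some real voltage signal.

Here the spectrum to distrust is the lamp's, so filtering comes before fitting. Phosphor-converted 565-nm LEDs emit additionally near 425 nm, where a bandpass may fail, exciting green sensors. That remains a suspicion for this macroscope. Image green-only cells with and without a 450-nm longpass in the 565-nm excitation path, looking for a drop exceeding normal transmission loss. If there is one, keep the filter, record afresh, and recalibrate the subtraction.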